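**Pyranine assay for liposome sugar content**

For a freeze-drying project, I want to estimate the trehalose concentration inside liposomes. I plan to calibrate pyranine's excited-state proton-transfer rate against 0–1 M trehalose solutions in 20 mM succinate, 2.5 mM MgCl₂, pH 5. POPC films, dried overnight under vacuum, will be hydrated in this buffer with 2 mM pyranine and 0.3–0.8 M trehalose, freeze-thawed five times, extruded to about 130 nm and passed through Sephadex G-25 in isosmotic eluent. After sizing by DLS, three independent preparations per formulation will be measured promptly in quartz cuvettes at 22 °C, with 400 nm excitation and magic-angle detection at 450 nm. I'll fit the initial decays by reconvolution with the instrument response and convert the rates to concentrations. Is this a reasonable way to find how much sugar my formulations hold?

Pyranine reports how readily nearby water accepts a proton, so the calibration transfers only if the trapped dye experiences the solution of interest. At pH 5 it is almost entirely protonated before excitation, the wavelengths suit that form, and magic-angle detection removes rotational artefacts. At 2 mM, molecules are roughly 9 nm apart, making strong self-quenching unlikely. Gel filtration and prompt measurement should keep external dye low.

Confinement is more troubling. A dye molecule inside a 130 nm vesicle meets the wall within microseconds, and the inner leaflet corresponds to roughly 0.1 M lipid in that volume. Even weak association with choline headgroups, possibly helped by magnesium, could create a substantial bound population. Slower proton transfer there would read as extra sugar against a lipid-free calibration, and fitting the initial decay would still mix the two populations.

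The column step raises a more basic problem. Water crosses fluid POPC vesicles in well under a second, whereas trehalose stays trapped. A vesicle that captured less sugar than intended will lose water in an eluent matched to the nominal formulation until the osmolarities agree. For example, one holding 0.4 M in eluent matched to 0.6 M would lose roughly a third of its volume and then read close to 0.6 M. The assay could therefore appear to confirm full loading largely because the eluent set the concentration. DLS could miss this, since deflated vesicles change shape while keeping their membrane area, and prompt measurement cannot outrun it.

I would make one change and measure the sugar content directly. Separate the vesicles in a sugar-free isosmotic eluent, lyse them, and assay trehalose enzymatically or by HPLC, reporting it per mole of measured phospholipid. The size of the dye-binding bias is uncertain, but I am quite confident that osmotic equilibration puts the fluorescence method at serious risk of returning the expected concentration regardless of how much sugar was trapped.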